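To make yeast produce a protein automatically when glucose runs out, one needs a promoter that switches on then. ADH2 seems ideal, being strong on ethanol. Yet in minimal medium it disappoints in cells that reach ethanol through glucose exhaustion, possibly because they can no longer make much protein.

My other reading concerns rat insulin-producing cells. Steroids make them divide if dosing starts within three days of plating, but fail after about a week, for no known reason. Both responses depend on what the cells have already been through.

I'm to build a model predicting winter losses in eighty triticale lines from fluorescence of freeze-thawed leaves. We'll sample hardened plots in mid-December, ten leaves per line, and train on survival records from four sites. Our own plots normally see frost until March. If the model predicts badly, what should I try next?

I'd be tempted by a cleverer model, but every input comes from one stage in the material's history. A state set before sampling carries into the measurement, and analysis can't recover a response that wasn't there. The winter so far is my version of the yeast's diet or the cells' age. December readings usually relate weakly to survival, so I could wrongly dismiss fluorescence altogether.

The rat cells need an earlier start, whereas these leaves need a later one, perhaps so that natural freezes can condition their membranes. I'll resample undamaged leaves in February, before spring growth. Before refitting, I'll correlate line means for reaction-centre density, trapping and electron transport per cross-section with dissipation. All should be negative, usually −0.4 to −0.8. Mixed or positive signs would suggest too little acclimation, and I'd collect again later.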